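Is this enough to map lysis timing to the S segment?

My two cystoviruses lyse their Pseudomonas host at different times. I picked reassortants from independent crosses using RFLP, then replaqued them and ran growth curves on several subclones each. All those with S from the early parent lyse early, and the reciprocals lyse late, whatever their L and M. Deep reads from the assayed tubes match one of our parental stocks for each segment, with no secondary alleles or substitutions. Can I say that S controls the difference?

A restriction digest samples only a few positions, so a stock typed that way alone can conceal mutations or the other parent's copy of a segment. That would matter if RFLP were your only evidence of what you assayed. However, you sequenced those same tubes and found neither, and your replaqued clones agree across independent crosses and reciprocal genotypes.

Go ahead with the usual interpretation. Plot lysis time by S origin, with one point per independent reassortant and both parents for reference, and report that S controls the difference under your conditions.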